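A single gene copy of a tagged Sup35 fragment, added to track prion aggregates in yeast, is enough to make a mutant's enlarged aggregates indistinguishable from wild type's. Possibly it recruits chaperones that make up for the defect. The difference shows in strains without the tracer.

Heart cells grown from stem cells offer a second example. Stimulating them electrically standardises their rhythm, but two genotypes with different spontaneous beat durations can then look alike. The stimulus probably cuts short a voltage drift that distinguishes them.

Both null results describe cells under the influence of the assay, and neither establishes how undisturbed cells behave.

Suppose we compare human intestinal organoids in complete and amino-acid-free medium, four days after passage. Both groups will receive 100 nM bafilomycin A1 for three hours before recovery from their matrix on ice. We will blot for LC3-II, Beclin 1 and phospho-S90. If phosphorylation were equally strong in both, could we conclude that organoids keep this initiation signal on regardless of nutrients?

We could not. Bafilomycin accompanies every measurement, as the tracer and stimulus do, and it might close the gap between our groups by raising the fed value. We would then mistake a drug response for a property of intestinal tissue.

In human cancer lines, this exposure induces S90 phosphorylation in fed cells. N-acetylcysteine prevents it, making reactive oxygen species the likely cause. Organoids may or may not respond alike, so check as follows.

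1. Split one preparation into fed and starved groups, each with and without bafilomycin.
2. Express phospho-S90 relative to total Beclin 1.
3. Compare the fed groups. If the drug raises the signal, repeat that pair after an hour with 5 mM N-acetylcysteine, which should suppress an oxidative effect.
4. Decide whether nutrients regulate S90 from the drug-free groups alone.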